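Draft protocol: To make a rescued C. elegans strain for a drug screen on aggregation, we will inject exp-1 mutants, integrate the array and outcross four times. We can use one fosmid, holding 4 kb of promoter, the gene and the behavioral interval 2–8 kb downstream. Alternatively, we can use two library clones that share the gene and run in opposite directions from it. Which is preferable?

Comments: The first option treats a mapped region as the edge of the functional gene. Yet mapping detects only variable sequence, and indispensable invariant sequence may lie well past it. Here the single fosmid includes the variable part but should not be expected to restore aggregation, so you would integrate and screen a strain that still behaves as a mutant.

At this locus, rescue comes from a span far wider than the interval, probably because it provides distant enhancers or a context that resists silencing. Take the second option.

1. Check that the overlapping clones reach about 26 kb upstream and 40 kb downstream, which is sufficient though perhaps more than necessary.
2. Co-inject them at 10 ng/µL each with a fluorescent marker.
3. Compare aggregation with single-clone and marker-only controls, using three lines per mixture and three assays per line.
4. Trim each end, retest, and integrate only an array that still rescues.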